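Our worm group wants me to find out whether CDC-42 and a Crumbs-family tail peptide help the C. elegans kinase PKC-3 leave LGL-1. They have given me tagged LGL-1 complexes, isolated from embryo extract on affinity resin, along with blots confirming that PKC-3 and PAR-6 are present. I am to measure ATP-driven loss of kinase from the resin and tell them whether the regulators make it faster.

I could wrongly call these regulators inactive. Isolated aPKC–Par6–Lgl behaves as mostly nucleotide-free, so ATP releases it within minutes, skipping the slow ADP exit that the regulators seem to accelerate. I will therefore preincubate the resin with 10 µM ADP and 10 mM MgCl2, add regulators or buffer followed by 100 µM ATP, and compare early losses over fifteen minutes at 16 °C. The worm proteins may differ, so my first test is whether ADP slows release by ATP alone and the regulators reverse that slowing.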